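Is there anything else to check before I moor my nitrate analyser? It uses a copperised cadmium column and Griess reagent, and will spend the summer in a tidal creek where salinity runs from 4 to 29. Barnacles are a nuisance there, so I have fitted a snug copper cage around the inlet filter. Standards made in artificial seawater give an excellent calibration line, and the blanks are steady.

Swap that cage for a plastic one, with a 0.45 µm polyethersulfone filter in a plastic holder, and manage fouling by changing filters regularly. Copper at the inlet can cost you 20–90% of your signal. An open cage may do less harm than a copper filter, but nobody has established a safe gap.

Thiols and chloride in creek water seem to hold leached copper as Cu(I), which destroys the diazonium intermediate before it becomes dye. That explanation is inferred. Your column is no reassurance, because its coating should stay metallic while the cadmium corrodes first. Neither is your calibration, since clean standards lack those thiols and can read correctly even when spiked with Cu(II).

If you want to keep the cage, collect fresh creek water from low tide through high tide. Run each sample in replicate through both the caged inlet and an all-plastic one, letting it stand as long as it would on the mooring. Percentage bias is 100 × (caged/plastic − 1). Reject the cage if the loss exceeds replicate scatter.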